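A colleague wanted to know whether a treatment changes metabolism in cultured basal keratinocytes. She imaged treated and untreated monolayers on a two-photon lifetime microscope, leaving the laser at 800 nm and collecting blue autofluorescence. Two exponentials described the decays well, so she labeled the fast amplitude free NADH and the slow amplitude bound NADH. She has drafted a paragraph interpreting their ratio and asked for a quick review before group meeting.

The pairing of 800 nm with keratinocytes is what needs attention. Even basal cells are packed with keratin, whose blue fluorescence intrudes strongly from about 780 nm upward. Its lifetime, around 1.5 ns, lies within the bound NADH range, so the slow term absorbs it without spoiling the fit. Her ratio is therefore probably too low. Masking is unreliable because keratin overlaps mitochondria, and a third exponential is unlikely to separate it.

Above all, she should repeat the acquisition at 720–750 nm, collecting at 450–470 nm. To pick the setting, she should step from 725 to 810 nm on NADH, keratin, their mixture, her cells and a keratin-free line. If only her cells, of the two cultures, lengthen toward 1.5 ns, keratin is likely, and she should stay below that rise.

She can then compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) and call a₁/a₂ an apparent ratio. Both still include keratin, so she should immunoblot for treatment-related changes in its abundance and, ideally, silence keratin 5 alongside a non-targeting control.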